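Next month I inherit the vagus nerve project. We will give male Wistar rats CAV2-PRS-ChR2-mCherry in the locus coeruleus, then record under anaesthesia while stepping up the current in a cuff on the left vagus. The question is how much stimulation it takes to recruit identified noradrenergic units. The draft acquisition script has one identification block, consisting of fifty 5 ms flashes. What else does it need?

Above all, it needs a block of long pulses. In this preparation some light-excited units take hundreds of milliseconds to respond. Flashes alone would lose something like a third to a half of the responsive units, though few cells underlie that figure.

I'll put 1 s, 20 mW, 445 nm pulses first, to run whenever I find spontaneous, large spikes lasting 1 ms or more. Any unit firing above baseline in the light gets the full vagal series. The flash block becomes a 5–100 ms ladder, so I can still identify tightly locked units and save the shortest pulse that works for each.

Two bench jobs go on the calendar. One is dopamine β-hydroxylase staining, to verify that only noradrenergic cells express the construct. The other is a slice session, because labs disagree in their results and long illumination might excite cells indirectly. If mCherry-negative neighbours speed up, I'll plot slow units separately. I anticipate that only red cells will, and then the slow units join the recruitment curves as provisionally tagged.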